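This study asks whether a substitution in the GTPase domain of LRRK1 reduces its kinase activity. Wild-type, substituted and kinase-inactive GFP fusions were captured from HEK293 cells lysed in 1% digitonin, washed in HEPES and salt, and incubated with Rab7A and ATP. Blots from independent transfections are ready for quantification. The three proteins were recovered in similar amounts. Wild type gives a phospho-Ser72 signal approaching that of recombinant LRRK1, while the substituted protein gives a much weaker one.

**Suitability of the samples.** Good recovery with weak activity can be an artefact when LRRK1 is isolated in 1% Triton X-100. These samples were prepared in digitonin, which preserves activity, and met no Triton during washing. The wild-type signal agrees with that. The existing blots will therefore be analysed in the standard way, with no change of buffer or repeat extraction.

**Quantification.** Bands will be measured on unsaturated images. For each reaction, the ratio of phosphorylated to total Rab7A will be divided by the LRRK1 signal. The corresponding kinase-inactive value will be subtracted, and duplicate reactions will be averaged within each transfection.

**Comparison.** Substituted and wild-type proteins will be paired by transfection. We will report the activity of the substituted protein as a percentage of wild type, showing every replicate and a 95% confidence interval.

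**Interpretation.** A consistent reduction will be attributed to the substitution under these assay conditions. If its signal cannot be separated from the inactive control, we will describe its activity as below the detection limit.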